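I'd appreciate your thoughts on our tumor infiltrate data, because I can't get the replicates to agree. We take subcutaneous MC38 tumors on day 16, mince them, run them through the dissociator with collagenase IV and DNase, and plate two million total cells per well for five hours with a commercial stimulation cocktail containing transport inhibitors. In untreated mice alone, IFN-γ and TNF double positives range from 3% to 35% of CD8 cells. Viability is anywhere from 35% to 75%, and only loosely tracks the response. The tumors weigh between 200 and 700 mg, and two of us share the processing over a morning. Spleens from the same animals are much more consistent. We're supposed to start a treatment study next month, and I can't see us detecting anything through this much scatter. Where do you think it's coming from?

My best bet is uneven stimulation in overcrowded wells. Two million cells of digest contain very different amounts of tumor, suppressive myeloid cells and debris, and can exhaust the medium in a 96-well plate. Enrich with CD45 beads and plate 200,000 to 500,000 live leukocytes in 200 µL. A 40/80% Percoll gradient is cheaper, though recovery is less consistent.

Next is handling, since tumors tolerate delays worse than spleens. Hold them in cold medium, trim necrosis, match enzyme volume to weight, fix the digestion time and start all stimulations together. Some scatter is also probably real, as larger tumors often have more dysfunctional CD8 cells.

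First, plot your existing responses against CD45 percentage, operator, processing order and tumor weight. Then mince three or four tumors, split each between you, and stimulate each digest both crude and enriched, in duplicate. Spike in labeled splenocytes from one spleen. If their response falls with the infiltrate's, the well conditions are responsible. Differences between operators point to handling, while tumor differences that persist despite steady splenocyte responses suggest biology.

For the study, randomize at similar volumes, around 50 to 100 mm³, balance groups across operators and harvest order, and aim for at least 1,000 live CD8 events. Set group sizes from the remaining scatter, and include CD8 cells per gram and ex vivo granzyme B as readouts independent of restimulation.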